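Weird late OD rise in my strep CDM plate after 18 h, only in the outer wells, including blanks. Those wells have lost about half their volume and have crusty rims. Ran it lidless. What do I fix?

Fix the evaporation. Losing half the volume concentrates the CDM until components precipitate, and the crystals and changing meniscus raise the apparent OD. With crusty rims and the same rise in the blanks, there's no reason to read this as growth.

For the next run:

- Cover the plate. An optically clear seal holds water best and suits most streptococci, though it limits gas exchange, so use the same cover across experiments. A lid taped around the edge also works.
- Give up the outer wells. Fill the perimeter of a 96-well plate with 200 to 250 µL of sterile water, and put 200 µL samples and blanks in the inner 60.
- Prevent fogging, which is the usual next problem. Prewarm the plate, medium and cover, and set the top heater 1 to 2 °C warmer if your reader allows. Otherwise, coat the inside of the lid with 0.05% Triton X-100 in 20% ethanol, drain it and dry it fully in the hood.
- Keep shaking brief. About 5 to 10 seconds before each read is usually enough for strep.

Before using real samples, run a covered plate of medium overnight and weigh it before and after. You want flat traces and no more than about 5% loss of liquid, with the corners still looking full. If blanks climb despite holding their volume, look at a drop under the microscope and streak it on blood agar to separate precipitation from contamination.

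From this run, discard the outer wells, because they were concentrating well before 18 hours and blank subtraction won't undo that. The inner wells are probably usable for early growth rates if their volumes held up, which you can check with a pipette, but repeat anything that depends on final OD.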